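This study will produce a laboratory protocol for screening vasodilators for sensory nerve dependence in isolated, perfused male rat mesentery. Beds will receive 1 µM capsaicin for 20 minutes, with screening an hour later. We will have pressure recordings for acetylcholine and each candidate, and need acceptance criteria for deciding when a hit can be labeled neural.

Acceptance will rest on the nitric oxide (NO) component. Capsaicin-released calcitonin gene-related peptide nearly eliminates acetylcholine-evoked NO by one hour, while prostanoid compensation preserves total relaxation.

At screening time, capsaicin and time-matched vehicle beds will receive 100 nM acetylcholine for one minute in 70 mM KCl (replacing sodium) with 10 µM indomethacin, started 15 minutes earlier. Relaxation will be expressed relative to the KCl-induced pressure rise.

Preserved relaxation will permit the usual interpretation. If it falls or goes unmeasured, hits will be labeled "capsaicin-sensitive" and advanced to confirmation without capsaicin.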